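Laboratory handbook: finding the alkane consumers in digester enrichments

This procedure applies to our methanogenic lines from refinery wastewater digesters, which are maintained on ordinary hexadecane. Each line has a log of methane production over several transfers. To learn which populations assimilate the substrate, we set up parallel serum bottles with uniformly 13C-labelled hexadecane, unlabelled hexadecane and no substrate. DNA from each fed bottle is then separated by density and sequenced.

1. Read the time to target conversion, T, from the log, and allow 2T for labelled bottles. They can lag by many weeks, which neither the log nor the small ordinary isotope effect predicts.
2. Track methane and stop each treatment when it reaches the target. A common date risks scant labelled DNA and mismatched growth stages. Conversion is methane above the substrate-free control divided by theoretical yield, at 12.25 moles per mole of hexadecane.
3. If tracking is impossible, schedule single unlabelled bottles at 0.9T, T and 1.15T, and labelled ones at 1.05T, 1.4T and 1.7T. Covering both timely and late growth is worth more than same-day replication.
4. Measure methane or residual alkane before extraction, and pair bottles by conversion, because equal age does not guarantee equal progress.
5. Require heavy-fraction enrichment over the paired control before naming a degrader. Treat plateau samples cautiously, as label passes to cross-feeders.
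6. Log the labelled timings and use them next time, since the multipliers are provisional and the evidence is slim. A line whose two curves overlap can be harvested on one date.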